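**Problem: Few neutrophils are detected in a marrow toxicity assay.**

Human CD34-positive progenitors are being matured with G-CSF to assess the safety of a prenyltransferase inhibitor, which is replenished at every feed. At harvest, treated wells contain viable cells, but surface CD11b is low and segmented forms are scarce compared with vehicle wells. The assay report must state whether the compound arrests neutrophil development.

**Background:** A CD11b signal arises when a cell transcribes ITGAM, makes the protein and carries it to the membrane. That transport relies on prenylated proteins, so an inhibitor could dim the stain without stopping development. Nuclear shape is no safeguard, because continuous L-778,123 suppresses both features in HL60 cells whose granulocytic genes are strongly induced. It weakens the respiratory burst too. Transcripts must therefore carry the decision.

**Procedure:**

1. Prepare cells in maintenance medium with and without inhibitor, and in G-CSF medium with inhibitor or vehicle.
2. Duplicate the two G-CSF conditions. Wash these duplicates after 24 hours and continue with G-CSF but no inhibitor.
3. When the vehicle cells normally show maturation, check viability and extract RNA. Run RT-qPCR for ITGAM, ITGB2 and JAML, ideally with genes expected to fall or stay level. Confirm that the panel rises in your G-CSF control.
4. Verify that the reference gene holds steady across conditions. Ribosomal gene expression and RNA per cell fall as cells mature.
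5. Compute ΔCt = Ct(target) − Ct(reference). Subtract the ΔCt of untreated maintenance cells to obtain ΔΔCt, and report 2^(−ΔΔCt).
6. Test surface markers and respiratory burst in both continuously exposed and washed cultures. List nuclear shape separately.

**Decision:** The program is proceeding if the panel mirrors the G-CSF control and stands well above both maintenance conditions. Markers and burst after washout support that reading, even with unsegmented nuclei. You need both checks, since RNA does not prove function and recovery alone could reflect a reversible arrest. Report arrest only when viable cells also lack transcript induction. Any loss of function during exposure still belongs in the safety report.

**Caution:** This approach rests on one inhibitor in HL60 cells, and the transport mechanism is inferred. Primary cells mature more slowly and no threshold is validated, so weigh partial effects against variation among independent cultures and donors.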